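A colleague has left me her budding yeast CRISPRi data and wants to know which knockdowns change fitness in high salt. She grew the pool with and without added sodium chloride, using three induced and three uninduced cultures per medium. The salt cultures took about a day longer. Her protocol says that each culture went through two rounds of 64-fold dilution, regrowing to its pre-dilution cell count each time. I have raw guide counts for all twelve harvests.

Does the extra day matter? It would if the two arms had gone through different numbers of generations. In that situation, log2 fold changes can scale nonlinearly, per-generation scores can produce false hits, and I'd consider aligning estimated strain doublings with cyclic LOESS.

But recovering from a 64-fold dilution takes six doublings, and every culture did it twice. That makes twelve generations throughout. The fold changes already cover the same amount of growth, so I can use the ordinary interaction analysis. Forcing the arms into alignment might remove a broad effect of salt that she would want to see.

1. I'll drop guides that are poorly covered in the uninduced cultures, since their baselines are unreliable, and check that replicates cluster together.
2. I'll load the raw integer counts into DESeq2 and let its size factors handle sequencing depth.
3. I'll fit ~ salt * induced, with ordinary medium and no inducer as the reference levels. Induction can be a simple yes or no, because all induced cultures had the same number of generations.
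4. I'll test the interaction with lfcThreshold=1 and require adjusted P below 0.05. With this coding, I'm asking whether the induced-to-uninduced ratio differs more than twofold between media. Negative values mean the knockdown fares worse in salt.
5. I'll plot the two media's fold changes against each other and mark the hits. Any guide at the count floor in both gets flagged as uninterpretable, since the reads can't show where it did worse.
6. I'll summarize by gene, giving priority to those with several guides pointing the same way.

She'll get the gene table, the plot and a handful of suggested strains to grow individually with and without salt. Those growth curves will confirm the main hits and put actual rates on what the pool measures only in relative terms.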